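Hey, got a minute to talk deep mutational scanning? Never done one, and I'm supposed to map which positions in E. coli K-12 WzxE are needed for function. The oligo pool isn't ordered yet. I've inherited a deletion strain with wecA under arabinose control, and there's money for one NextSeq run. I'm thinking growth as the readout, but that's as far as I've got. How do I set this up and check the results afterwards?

Sure, and growth should work well. Inducing wecA starts enterobacterial common antigen synthesis, which harms cells lacking functional WzxE by trapping lipid carrier. Before ordering, compare low-copy wild-type wzxE with empty vector in 0.2% glucose and 0.0002 to 0.2% arabinose. If separation is weak, check whether wzxB is present, since it can partly substitute.

For roughly 416 residues, all substitutions plus stops come to about 8,300 variants. Order six tiles of around 70 codons, include synonymous controls, and clone each tile separately by Golden Gate. Paired 150-base reads then cover each tile without barcodes. Aim for 100 transformants per variant, and keep everything on glucose until selection so you don't lose nulls or enrich suppressors.

Wash three independently transformed libraries, sample the start, then grow with arabinose or glucose for eight to ten generations, keeping at least 1,000 cells per variant. Those nine samples need about 40 million read pairs for 500 per variant, comfortably within one run. Include an unmutated template to measure errors, and about 20% PhiX.

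Score with Enrich2 or DiMSum, scaling each tile from stops (zero) to synonymous controls (one). Those groups should separate clearly, with replicate correlations around 0.8 or better. Map position medians onto a structure, then retest 15 to 20 variants individually, using a tagged Western to distinguish lost activity from lost protein.

Weak variants may look functional if induced wecA supplies less precursor than normal. Before calling a substitution harmless at native expression, test it at the wzxE locus in a strain with native wecA, keeping an inducible wild-type wzxE on during construction and off for the test.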